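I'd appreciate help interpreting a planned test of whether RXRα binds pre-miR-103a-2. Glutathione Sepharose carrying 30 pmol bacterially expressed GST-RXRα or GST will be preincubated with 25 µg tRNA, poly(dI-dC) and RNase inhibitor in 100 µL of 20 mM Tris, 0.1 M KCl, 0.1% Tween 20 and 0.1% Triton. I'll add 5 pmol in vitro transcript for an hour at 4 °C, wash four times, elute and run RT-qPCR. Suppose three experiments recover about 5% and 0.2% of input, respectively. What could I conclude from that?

I'll start with the amounts. Recovering 5% means about 0.25 pmol of RNA on 30 pmol of fusion protein, against 0.01 pmol on GST, a 25-fold enrichment. That modest occupancy is reasonable after four washes with a bacterial protein that may be only partly active.

Could the RNA simply stick to GST, Sepharose or the tube? The control contains all three and sees the same detergents, inhibitor, washes and elution, so together they account for about 0.2%. Their contribution would have to be 25 times greater in the fusion sample, which is implausible with similar bead volumes. The nonionic detergents and 0.1 M KCl should reduce sticking while leaving the hairpin and receptor folded.

Next I wonder whether RXRα's basic DNA-binding domain would hold any nucleic acid. The 25 µg of tRNA is roughly 1 nmol, a 200-fold molar excess over the transcript, and poly(dI-dC) adds duplex competitor. Indiscriminate electrostatic binding should be strongly suppressed, although a general preference for RNA hairpins remains possible.

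The transcript could also bring along template DNA, which RXRα might bind and qPCR would amplify. However, transcription usually yields roughly hundreds of RNA copies per template, so even complete capture of that DNA would struggle to supply 5% of the input signal unless reverse transcription were very inefficient. The poly(dI-dC) works against such capture, and DNase treatment with a no-RT reaction would readily confirm that it is negligible.

I would conclude that recombinant RXRα binds pre-miR-103a-2 in vitro, through the RXRα portion of the fusion and most likely directly, despite a large excess of competitor. The result would not give an affinity or establish selectivity for this precursor or binding in cells. An unrelated or mutated hairpin would test selectivity, and immunoprecipitation of RXRα from crosslinked cells would test the cellular association.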